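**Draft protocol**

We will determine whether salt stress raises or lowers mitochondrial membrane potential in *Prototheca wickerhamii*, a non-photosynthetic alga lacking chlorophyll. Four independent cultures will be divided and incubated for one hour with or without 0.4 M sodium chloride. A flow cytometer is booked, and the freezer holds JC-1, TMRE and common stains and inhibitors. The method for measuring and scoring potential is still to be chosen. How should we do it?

**Comments**

Red pigment fluorescence is the first concern with most algae, but these cells have no chlorophyll to produce it.

The harder matter is that every available method reports the quantity at one remove, through a probe characterized in other cells. Organisms can handle a probe differently, so even the sign of its response needs establishing locally. Choosing JC-1 and following the leaflet could lead you to announce that salt hyperpolarizes mitochondria when it does nothing of the kind.

Specifically, CCCP can increase the JC-1 red/green ratio in *P. wickerhamii*, despite being a depolarizing agent. The observation has a narrow basis and an unknown cause. These steps are therefore precautions, and TMRE cannot be presumed to work either.

1. Stain vehicle, salt-treated and CCCP-treated cells together with JC-1, using several CCCP concentrations. Keep dye-free aliquots for background.
2. Calculate corrected red/green ratios, divide each by its vehicle ratio, and inspect both channels individually.
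3. Accept the conventional reading provisionally if CCCP gives a value clearly below 1. Otherwise assign no direction, and do not invert the scale.
4. Test membrane integrity with propidium iodide at the same salt dose and time.
5. Seek confirmation with TMRE, provided that it passes its own CCCP control. Without validation, report a raised JC-1 ratio only as a possible mitochondrial perturbation of unknown direction.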